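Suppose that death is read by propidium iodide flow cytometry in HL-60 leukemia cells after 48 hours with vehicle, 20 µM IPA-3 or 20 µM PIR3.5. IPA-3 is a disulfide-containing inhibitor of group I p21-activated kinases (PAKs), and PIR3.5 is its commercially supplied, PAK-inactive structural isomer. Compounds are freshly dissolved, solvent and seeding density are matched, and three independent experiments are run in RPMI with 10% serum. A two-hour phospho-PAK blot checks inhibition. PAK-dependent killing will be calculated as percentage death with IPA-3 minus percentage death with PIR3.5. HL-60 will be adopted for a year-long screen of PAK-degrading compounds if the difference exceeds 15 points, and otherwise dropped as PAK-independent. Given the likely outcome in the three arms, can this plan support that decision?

The subtraction measures PAK-dependent killing only if PIR3.5 reproduces all of IPA-3's other toxicity and the two sources of death combine roughly additively. Fresh solutions, matched solvent and matched density remove several handling differences, but do not establish either condition.

Vehicle should leave death low. IPA-3 is expected to cause substantial death, although its disulfide can react with cellular thiols other than those on PAK, consuming glutathione and disturbing redox balance. The two-hour blot can confirm that PAK was inhibited, but cannot identify what killed the cells by 48 hours.

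PIR3.5 is inactive against PAK, yet it is also an aromatic disulfide bearing naphthol groups. It can therefore be expected to impose chemical stress of its own. HL-60 cells are rich in myeloperoxidase, which can oxidize phenolic compounds to reactive products, adding another plausible route to toxicity. Serum may bind some of each compound, but cannot be assumed to protect against 20 µM for two days. The likely outcome is thus considerable death in both compound arms, with PIR3.5 possibly matching or exceeding IPA-3.

Such a result might seem to show that the control has done its job. Suppose, however, that PAK inhibition alone would kill 50% of cells, while each compound independently kills 80% through other chemistry. IPA-3 would then give 90% death and PIR3.5 80%. The ten-point difference would discard a strongly PAK-dependent line.

A lower dose might ease this ceiling, but would not make the isomers equivalent. Moving the substituents can change thiol reactivity, uptake and metabolism. Greater toxicity from PIR3.5 could cancel a real PAK effect, while greater off-target toxicity from IPA-3 could produce a 15-point difference without one. Three experiments would simply reproduce either bias. Moreover, degraders remove scaffolding functions as well as kinase activity, so inhibitor response is an incomplete guide to the intended screen.

The plan therefore cannot support either adopting or dropping HL-60. The decision should instead rest on inducible genetic depletion of the group I PAKs that the degraders will target, with protein loss confirmed by blot and any killing verified by rescue with a depletion-resistant construct.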